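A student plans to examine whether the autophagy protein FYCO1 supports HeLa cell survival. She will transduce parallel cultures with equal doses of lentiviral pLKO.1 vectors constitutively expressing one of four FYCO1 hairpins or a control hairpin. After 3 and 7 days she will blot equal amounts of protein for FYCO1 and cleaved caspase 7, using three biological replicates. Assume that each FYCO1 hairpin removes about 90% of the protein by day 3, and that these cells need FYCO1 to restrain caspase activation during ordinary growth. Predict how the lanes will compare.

Lentiviral transduction can itself stress cells, so it is worth asking whether delivery supplies the apoptotic trigger. The control hairpin is given at the same dose, however, so any cleavage caused by delivery alone will appear in that lane too. For transduction to be essential to the difference, FYCO1 loss would have to be harmless in unstressed cells, whereas these cells need it during ordinary growth. Delivery stress might raise the background a little, but it will not change the comparison.

At day 3, the control lane should show strong FYCO1 and little or no cleaved caspase 7. All four knockdown lanes should show about a tenth as much FYCO1 and a stronger cleaved caspase 7 band near 20 kDa. Because the hairpins are expressed continuously, the same pattern should hold at day 7, although its intensity will depend on how many dying cells are collected. Agreement among four hairpins across three replicates would make off-target effects unlikely and support a role for FYCO1 in HeLa survival.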